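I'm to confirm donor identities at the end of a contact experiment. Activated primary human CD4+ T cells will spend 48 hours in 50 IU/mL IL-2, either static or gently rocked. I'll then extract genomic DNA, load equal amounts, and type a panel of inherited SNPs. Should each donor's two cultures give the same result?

These paired samples will have lived under different conditions, and conditions chosen to keep cells apart may alter their physiology too. That can produce unexpected differences within a pair. With these cells, agitation can lower CD25 and ICAM-1 despite the IL-2, possibly by disrupting clusters. Labs report mixed results, so it's something to check whenever an outcome depends on activation.

Mine doesn't. A cell displaying less CD25 still carries the alleles its donor inherited, and equal DNA input takes care of any difference in yield. The rocked cells may well be less activated, but I expect matching genotypes. I'll run the standard panel and investigate any mismatch as a labelling, contamination or typing problem.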